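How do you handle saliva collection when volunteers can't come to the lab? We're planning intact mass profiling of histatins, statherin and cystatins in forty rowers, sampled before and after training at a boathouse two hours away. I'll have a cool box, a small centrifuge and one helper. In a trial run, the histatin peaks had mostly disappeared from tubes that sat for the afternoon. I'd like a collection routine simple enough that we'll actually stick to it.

Acidify each sample the moment it's collected. Your histatins were almost certainly digested by salivary proteases, which ice only slows. Mixing saliva 1:1 with 0.2% trifluoroacetic acid (TFA) largely stops this and precipitates much of the mucin and amylase, leaving your targets in solution.

Bring labeled low-binding tubes prefilled with 0.5 mL of 0.2% TFA, and take the rowers in groups of four to six:

- Ask for no food, gum, toothbrushing or sports drinks for an hour beforehand, and only water during training.
- Have them rinse with water, wait ten minutes, then drool into an empty chilled tube for three minutes. Avoid swabs, which can retain these proteins.
- Note the volume, immediately pipette 0.5 mL into the acid, mix and bury it in wet ice. For smaller samples, keep the ratio at 1:1.
- Spin each batch at about 8,000–10,000 g for five to ten minutes and transfer the supernatant. Always acidify first, because histatins and statherin can otherwise be lost with the pellet.
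- Freeze on dry ice if you can get it. Otherwise, keep the tubes on ice and put them at −80 °C that evening.

Let your helper handle labels and timing while you pipette. If a queue builds or the centrifuge is too weak, spin everything back at the lab, treating both timepoints alike. If acid isn't allowed at the boathouse, freeze immediately on dry ice and add the acid as the samples thaw.

Keep the interval after training consistent, staggering crews if possible. Exercise makes saliva thicker and more concentrated, so bring wide-bore tips and use your recorded volumes to calculate output per minute as well as concentration.

Rehearse once with three volunteers, comparing acidified aliquots frozen immediately with others held on ice for your longest expected delay. If histatins 3 and 5 hold up, you're ready. If they drop, check that the pH is below about 3, since well-buffered saliva may need more acid.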